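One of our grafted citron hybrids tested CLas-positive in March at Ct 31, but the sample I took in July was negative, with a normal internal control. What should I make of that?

Most likely the plant has a low, patchy infection and the July sample missed it. CLas is unevenly distributed, and at Ct 31 one shoot can be positive while its neighbour is undetectable. Summer can add to this, since sustained heat lowers titre and recently grown leaves may not yet test positive. Your internal control shows that the extraction and PCR worked, but can't tell you whether you picked infected tissue.

The second possibility is that March was a false positive from carryover or a label mix-up, particularly if it was a single extraction handled beside strong positives. The third is a transient infection, or bacteria arriving from infected graft tissue without establishing in the scion. That would be interesting, but one negative isn't enough to claim resistance or clearance. Check whether March was stem and July was leaf, since on an infected rootstock even upper stems may test positive while leaves stay negative.

The quickest check is to review the March blanks and rerun both DNAs in triplicate, ideally with a second target such as nrdB. Include the July DNA at 1:10, since an abundant plant control can hide mild inhibition. If you kept March tissue, re-extract it, because a contaminated DNA tube will simply test positive again.

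Then sample three or four branches separately, taking midribs from three or four mature leaves on each and including the March branch if you know it. Add fibrous roots, which often stay positive when the canopy doesn't, and scion bark about 10 cm above the union. Use a fresh blade for each sample, and tag the branches so you can return to them.

Any confirmed positive leaf means the scion is still infected. Positive roots or bark with negative leaves suggest the scion may be restricting the bacterium, provided susceptible controls in the same conditions remain leaf-positive. If everything is negative, repeat in late autumn and next spring, then reinoculate if you need a resistance score.

For now, record it as "detected in March, not detected in July, status unresolved" and keep handling it as infected.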